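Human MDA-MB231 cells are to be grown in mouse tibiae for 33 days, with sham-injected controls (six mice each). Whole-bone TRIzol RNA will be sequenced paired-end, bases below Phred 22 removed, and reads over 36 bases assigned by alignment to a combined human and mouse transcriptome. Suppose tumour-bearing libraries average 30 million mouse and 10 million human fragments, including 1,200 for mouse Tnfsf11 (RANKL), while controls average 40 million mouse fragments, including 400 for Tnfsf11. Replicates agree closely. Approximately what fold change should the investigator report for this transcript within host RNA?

I need mouse fragments as my denominator, since the question concerns host RNA. That gives 1,200 in 30 million, or 40 per million, against 400 in 40 million, or 10 per million.

Could the handling create that difference? Injection injures bone, but the shams share that injury. TRIzol extraction may recover embedded osteocytes less efficiently than marrow, but thorough pulverisation leaves little room for a severalfold bias between groups. Quality trimming and length filtering discard some sequence, with no reason to favour Tnfsf11 in one group.

Trimming also shortens reads, so I wonder whether human fragments could pass as mouse. With no real change I would expect 300 fragments, so 900 would have to be misassigned. The orthologues differ at very roughly one coding base in seven, giving several mismatches even in a typical short read. With paired ends and both species in the reference, human fragments should overwhelmingly find their own transcript. Leakage on that scale is implausible, and ambiguity in highly conserved genes would barely move the denominator.

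I would report an approximately fourfold increase in Tnfsf11 within host RNA, a log2 fold change of about 2.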